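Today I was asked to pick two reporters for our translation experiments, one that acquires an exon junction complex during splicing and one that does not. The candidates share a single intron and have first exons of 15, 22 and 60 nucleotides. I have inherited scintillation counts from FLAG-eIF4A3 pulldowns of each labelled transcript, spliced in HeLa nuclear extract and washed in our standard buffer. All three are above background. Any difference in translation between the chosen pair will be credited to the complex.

I cannot choose from these counts. They pool all RNA species, and in mild buffer eIF4A3 can recover unfinished splicing complexes without having clamped onto the RNA. Deposition occurs 20–24 nucleotides upstream of the junction, so the 15-nucleotide exon has no room for it. If I misclassify a reporter now, the translation comparison will be meaningless.

What I need is 1% Empigen BB. It strips away recruited eIF4A3 but leaves the locked eIF4A3–MAGOH–Y14 complex on RNA. I can skip UV, and I can use Y14 as a second bait even though its hold on RNA is indirect.

1. I will label each candidate, a 3′ splice-site mutant of each that stalls before ligation, and an intronless control.
2. I will splice for about two hours with extract containing FLAG-eIF4A3, FLAG-Y14 or the tag alone. Bait added afterwards would barely exchange in.
3. I will divide each reaction between two anti-FLAG pulldowns. One gets 20 mM HEPES pH 7.9, 200 mM NaCl, 2 mM MgCl₂, 0.2% Triton X-100, 0.1% NP-40 and 0.05% deoxycholate. The other gets that buffer plus 1% Empigen for binding and every wash.
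4. I will digest with proteinase K, extract the RNA and resolve it beside 12% of input.
5. For each band, I will calculate recovery as (pulldown − tag-only) ÷ input × 0.12.

My positive reporter must give spliced mRNA with both baits in Empigen, as I expect of the 60-nucleotide exon. My negative must splice well yet give mRNA near background in both buffers. The stalled 15-nucleotide version should appear only with eIF4A3 in mild buffer, which will tell me the detergent worked. The 22-nucleotide exon is borderline, so I will set it aside if it gives a partial signal.

Support for Empigen resistance is qualitative and rests on one substrate family. I will measure the loss between halves before calling any weak band a negative.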